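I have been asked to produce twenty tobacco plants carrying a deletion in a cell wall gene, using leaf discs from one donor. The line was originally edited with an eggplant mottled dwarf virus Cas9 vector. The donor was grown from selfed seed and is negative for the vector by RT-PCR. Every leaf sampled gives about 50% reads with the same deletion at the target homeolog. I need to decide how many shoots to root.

I will root about twenty-five shoots, allowing only for ordinary culture losses, and expect essentially all to carry the deletion.

I did consider halving the leaf figure. That correction belongs to newly infected tissue, such as leaves from a tobacco rootstock that received the vector through an N. benthamiana scion. Those leaves mix infected and uninfected cells, and the uninfected ones apparently regenerate better. A reading of 50% there would suggest about 25% edited plants, and I would need around eighty shoots.

My donor came from seed and has no detectable vector. The same deletion in half the reads of every leaf means an inherited, heterozygous allele, present in every cell. There is no unedited population to take over the culture, and nothing needs delivering by graft.

So I will put sterilized discs on Murashige and Skoog medium with 1 mg/L benzylaminopurine for four to six weeks, root the shoots without hormone for about three weeks, and confirm the deletion by routine genotyping before handing them over.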